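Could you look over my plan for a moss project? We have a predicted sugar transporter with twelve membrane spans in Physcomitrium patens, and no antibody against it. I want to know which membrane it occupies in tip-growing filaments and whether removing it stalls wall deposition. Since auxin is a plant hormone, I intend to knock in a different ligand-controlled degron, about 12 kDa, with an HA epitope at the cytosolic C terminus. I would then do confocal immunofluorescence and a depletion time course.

Most people would stain the degron strain, see that it grows well, and name the brightest compartment. That could give you the wrong membrane. A degron may hold most of a transporter in the endoplasmic reticulum or Golgi while a small working fraction keeps the plant healthy. For a sugar transporter, a Golgi signal would look especially believable.

Make an HA-only knock-in as well, and base the location on that. Use the same starting moss, homology arms, linker, untranslated region and guide, if you use one. Stain it with compartment markers in both interphase and dividing cells, so that you catch any brief visit to the cell plate.

Next, image the two strains together under conditions in which the fusion is stable, with endoplasmic reticulum and Golgi markers. For every cell, express background-corrected HA intensity within each marker mask as a share of the total. Ask whether the strains differ more than independent transformants do, and expose longer to find weak signal at the destination. Blot them side by side too. Different proportions of full-length and shorter species, once tag mass is considered, point to changed processing.

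Should they disagree, make the HA-only pattern your working answer. Verify it with an epitope elsewhere in the protein or by mass spectrometry of wild-type membrane fractions, above all if it too lies in the endoplasmic reticulum or Golgi.

You can still deplete a misplaced fusion, provided the moss is normal beforehand, the protein clears efficiently and a copy without the degron rescues. Back up the phenotype with RNA interference. Failing those conditions, try another insertion site or system. Wall analyses should include undepleted degron moss and ligand-treated parental moss.

Support for this concern is narrow and comes from another degron and organism, with size unproven as the cause. Your paired images will show whether it applies in moss.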